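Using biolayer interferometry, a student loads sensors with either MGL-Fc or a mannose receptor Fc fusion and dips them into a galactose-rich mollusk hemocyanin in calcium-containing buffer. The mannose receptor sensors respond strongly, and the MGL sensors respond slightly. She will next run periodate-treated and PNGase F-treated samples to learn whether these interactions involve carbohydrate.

**1. What should she predict for each sensor?**

Mannose receptor binding should weaken after both treatments. MGL binding is likely to strengthen after periodate and change little after PNGase F. Periodate damages exposed sugars with vicinal diols but spares 3-substituted galactose and GalNAc, which may become more accessible. This explanation is unconfirmed, so she should test several doses against mock-treated protein.

**2. Would a larger MGL response show that MGL recognizes the polypeptide?**

No, because that reading assumes the sugars are gone. She should reduce residual aldehydes, then test whether EDTA and free GalNAc suppress binding of the oxidized sample. Other Fc-tagged receptors and an oxidized nonbinding glycoprotein will reveal general stickiness. Persistence after digestion is equally inconclusive, since O-glycans and core α1-3-fucosylated N-glycans stay attached.

**3. What else could alter the response?**

Particle size and valency affect the signal. Oxidation can crosslink subunits, whereas digestion can separate them. She should include dissociated, undigested protein and confirm the pattern with immobilized hemocyanin, using several labeled lectins to identify the surviving sugars.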